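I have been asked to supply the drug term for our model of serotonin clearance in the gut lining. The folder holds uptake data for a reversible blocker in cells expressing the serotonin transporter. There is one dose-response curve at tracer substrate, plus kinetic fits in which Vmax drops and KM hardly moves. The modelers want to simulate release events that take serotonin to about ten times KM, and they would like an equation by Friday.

Most people would divide Vmax by 1 + [I]/IC50 and hold IC50 fixed. I can't justify that yet, because loose KM fits can hide an uncompetitive component. During release, more transporters will face inward, and a blocker preferring them might need only a third of the concentration. Evidence for that figure is slim. I'll measure IC50 side by side below, near and well above KM, keeping uptake linear and preincubation identical. Then I'll fit 1/IC50 = (1 − θ)/Kic + θ/Kiu, where θ = [S]/(KM + [S]), and hand over both constants, resting and saturated.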